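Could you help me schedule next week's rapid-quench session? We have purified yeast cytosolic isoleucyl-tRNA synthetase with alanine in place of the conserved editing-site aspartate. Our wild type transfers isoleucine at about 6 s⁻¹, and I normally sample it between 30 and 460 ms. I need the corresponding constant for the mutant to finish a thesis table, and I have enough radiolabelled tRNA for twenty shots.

Prepare for a rate anywhere between 6 and roughly 1.2 s⁻¹. At the slow end, your usual last sample would catch less than half the product. Remote as it is from the synthetic site, this replacement slows steady-state charging by the yeast enzyme severalfold. Whether transfer itself slows is uncertain, because product release can govern turnover, and the unaffected transfer of the *E. coli* mutant cannot answer for yeast.

Spend two shots finding the timescale. Load enzyme with its adenylate already formed against limiting tRNA, and quench at 350 ms and 4.6 s. After subtracting a blank, call the early-to-late product ratio f. Your provisional k is −ln(1 − f)/0.35 s.

Next, collect five points at 0.25, 0.5, 1, 2 and 4 mutant half-lives. If f were 0.5, k would be 2 s⁻¹, calling for about 90, 175, 350, 700 and 1,400 ms.

Fit a single exponential, verify that it flattens, and use the leftover shots to confirm the same k at double the enzyme concentration. Put that fitted value in your table.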